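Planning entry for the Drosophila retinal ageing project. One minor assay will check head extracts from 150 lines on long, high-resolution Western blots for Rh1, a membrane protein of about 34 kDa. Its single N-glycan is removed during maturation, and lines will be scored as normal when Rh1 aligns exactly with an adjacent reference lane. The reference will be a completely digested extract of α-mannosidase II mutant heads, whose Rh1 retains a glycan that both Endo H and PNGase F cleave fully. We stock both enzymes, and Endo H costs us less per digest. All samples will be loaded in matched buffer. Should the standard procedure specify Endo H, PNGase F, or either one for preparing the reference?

Since both enzymes cleave this glycan completely, your choice depends on what each leaves on the protein. Endo H cuts between the two core GlcNAc residues, leaving one attached to the asparagine and adding about 203 Da relative to the bare polypeptide. PNGase F removes the whole chain and converts that asparagine to aspartate, a change of about 1 Da. Taking mature Rh1 as having lost its glycan, as you describe, the PNGase F product is the closer match.

The leftover sugar is about 0.6% of a 34 kDa protein, which you would ignore on a minigel. On a long gel spreading a tenfold mass range over 15 to 20 cm, however, it corresponds to roughly half a millimetre. It could be more, because sugar binds SDS poorly and can retard a protein beyond its mass. That is comparable to the width of a sharp band, so it may be visible between adjacent lanes. With exact alignment as your criterion, a slightly slow reference could make normal lines look abnormal, and make lines retaining a sugar remnant look normal.

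PNGase F does introduce one negative charge, which can occasionally alter mobility, but that is small beside the charge from well over a hundred bound SDS molecules. Your matched loading buffer deals with salt and detergent differences, and incomplete digestion is excluded by your stated conditions. As for cost, you digest only the reference, so even across 150 lines the saving from Endo H is modest compared with repeating ambiguous blots.

Specify PNGase F for the reference. Endo H leaves one sugar on Rh1, which risks a small, systematic upward shift on these gels. I am sure of the chemical difference and unsure whether you would resolve it, but scoring by exact alignment makes that risk worth the extra cost to avoid.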